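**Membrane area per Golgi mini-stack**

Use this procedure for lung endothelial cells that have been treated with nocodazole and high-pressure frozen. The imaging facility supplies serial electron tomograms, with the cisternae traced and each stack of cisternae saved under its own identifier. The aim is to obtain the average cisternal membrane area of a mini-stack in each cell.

1. Count each identifier once. Paired mini-stacks inflate averages when light microscopy merges them into one punctum, but these tomograms resolve every stack, so no correction by length applies.
2. Sum the cisternal areas within each fully reconstructed stack, because truncated stacks would read low.
3. Take the ordinary mean for each cell, since every value already represents one stack.
4. If the samples will also be used for fluorescence counting, look for adjoining stacks in the tomograms. Pairing is reported inconsistently, so check it locally.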